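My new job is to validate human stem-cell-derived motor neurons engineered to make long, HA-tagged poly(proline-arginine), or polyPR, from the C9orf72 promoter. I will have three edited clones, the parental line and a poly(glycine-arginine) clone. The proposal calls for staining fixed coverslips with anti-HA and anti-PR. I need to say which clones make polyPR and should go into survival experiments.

Above all, I must harvest unfixed sister wells for a denatured-lysate immunoassay. Knock-in mice with 400 repeats can make polyPR and lose motor neurons while neither antibody shows it in sections. That is known from one line at six months, without a settled cause, so I should check for it in these cells.

I'll lyse in RIPA with 2% SDS and inhibitors, sonicate, and clear at 13,000g for 20 minutes at room temperature. Then comes a Meso Scale Discovery sandwich assay, with anti-PR PR32B3 capturing and detecting at 2 µg/ml. Parental cells give me background, and the glycine-arginine clone checks specificity and controls the HA stain.

Is this sure to work? No. It detects polyPR in mouse tissue, but even there it hasn't been shown to beat staining at the same age, and my cultures may contain too little. Two negatives would send me to check transcript, repeat integrity and assay sensitivity.

Specific staining will count as expression. Any clone positive only in lysate I'll label "expressed, localization unknown" and put into the survival experiments.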